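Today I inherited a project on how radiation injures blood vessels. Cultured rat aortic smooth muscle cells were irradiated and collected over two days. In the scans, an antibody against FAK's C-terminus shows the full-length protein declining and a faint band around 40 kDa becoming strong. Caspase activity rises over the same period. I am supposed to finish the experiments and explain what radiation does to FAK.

It is tempting to write that caspases cut FAK, but I would get the same blot if one protein were being made while another was removed. The FAK gene has an internal promoter for FRNK, which is this size and carries the same C-terminus. DNA damage induces it in some cells, though I have no evidence yet for ours.

My first question is whether the small band needs FAK at all. I will disrupt an upstream exon, leaving the FRNK unit intact, verify that FAK is gone, and irradiate. A band that still grows cannot be coming from FAK. Cleavage-site mutants must wait, because endogenous FRNK would show up beside any of them.

Meanwhile, I will add QVD-OPh, confirm caspase inhibition, and see whether the band persists. I will also run RT-PCR for FRNK's unique first exon, a FAK-only region and a shared region. Induction should raise the first and third only. If it does, I will confirm by deleting the FRNK-specific noncoding region and treat FAK's decline as a separate problem.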